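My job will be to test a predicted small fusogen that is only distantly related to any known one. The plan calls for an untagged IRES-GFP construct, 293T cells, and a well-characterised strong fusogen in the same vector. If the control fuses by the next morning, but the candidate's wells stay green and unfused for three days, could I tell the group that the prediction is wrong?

I'd normally wonder whether the cells can support fusion, but the control would show that they can.

I'm less comfortable about testing a protein of unknown strength in a modified setting that only a strong one has vouched for. What a powerful protein shrugs off can make a marginal one invisible. Nor does a marker that is made separately tell me how much of the test protein is present.

If my candidate is weak, then, I could get exactly this picture and have us abandon a correct prediction. Waiting three days wouldn't protect me, since longer incubation needn't uncover the activity.

So I couldn't say that. IRES-GFP can make a real but weak fusogen score as negative, with no tag and plenty of green. It might lower upstream expression, but that is unproven. Before any tagging, I'll express the candidate untagged and alone on its transcript, beside the reporter version, empty vector and the control. I'll stain nuclei and F-actin at 18 and 48 hours. If only the plain plasmid works, and does so reproducibly, I'll report a fusogen with construct-dependent detection. If neither works, I'll report no detectable fusion under these conditions.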